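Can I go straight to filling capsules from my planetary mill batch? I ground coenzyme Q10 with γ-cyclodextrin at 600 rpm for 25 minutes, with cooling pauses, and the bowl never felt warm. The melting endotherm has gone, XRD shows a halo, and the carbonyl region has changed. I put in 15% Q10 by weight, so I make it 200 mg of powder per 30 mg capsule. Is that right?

It is right only if all the Q10 survived. Collisions create hot spots and shear even in a cool bowl, which can destroy a sizeable share of a low-melting, sensitive compound. Damaged powder can give all three results you describe.

Before filling, run HPLC on extracts of several portions, plus an unground blend as an extraction control. Divide intact Q10 mass by powder mass, then divide 30 mg by that fraction. If much is missing, and neither longer extraction nor bowl rinses find it, try freeze-drying or spray-drying and assay again.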